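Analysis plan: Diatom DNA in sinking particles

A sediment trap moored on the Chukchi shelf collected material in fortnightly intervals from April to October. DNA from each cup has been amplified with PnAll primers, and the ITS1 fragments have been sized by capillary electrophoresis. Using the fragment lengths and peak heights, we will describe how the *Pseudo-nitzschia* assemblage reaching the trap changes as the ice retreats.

Fragments will enter the analysis only after their calibrated lengths match sequence-confirmed *Pseudo-nitzschia* products. These primers also amplify *Fragilariopsis oceanica* at 190 bp, so summing everything could make a pulse of sinking ice algae resemble a decline in every target species. For each cup, we will count confirmed species and divide their individual heights by their combined height. The 190 bp fragment and unidentified fragments, which may represent other genera, will be plotted separately against total signal. We will sequence any unidentified fragment whose inclusion changes the seasonal pattern.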